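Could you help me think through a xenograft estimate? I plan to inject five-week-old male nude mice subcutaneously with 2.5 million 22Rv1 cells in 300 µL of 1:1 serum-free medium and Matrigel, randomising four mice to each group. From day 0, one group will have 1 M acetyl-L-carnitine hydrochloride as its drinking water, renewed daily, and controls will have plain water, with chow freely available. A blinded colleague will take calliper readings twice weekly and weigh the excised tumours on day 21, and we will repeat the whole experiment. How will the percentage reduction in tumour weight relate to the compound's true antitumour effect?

The comparison isolates the compound's effect only if both groups drink and eat about equally, so consider what is in the bottle. Acetyl-L-carnitine hydrochloride at 1 M is about 240 g/L. Counting the chloride, that is roughly 2 osmol/L, six or seven times plasma osmolarity, and it is strongly acidic, around pH 2 or below. A mouse drinking a normal 4 mL daily would take in nearly 1 g, roughly 40–50 g/kg.

Mice will largely refuse this solution, and what they swallow is likely to cause osmotic diarrhoea. Mice short of water also eat less dry chow, so free access to food will not protect them. Dehydration and undernutrition will slow tumour growth in the treated group alone, starting while the grafts are establishing. Expect marked weight loss within days, with animals probably reaching humane endpoints well before day 21. Randomisation, blinding and repetition cannot remove this bias.

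Do not run it at this concentration. Pilot a much lower, pH-adjusted dose, perhaps in the low tens of millimolar, or use measured gavage with a matched vehicle. Record body weight and water and food intake, and pair-feed controls if intake differs.

As designed, any percentage reduction you obtained would probably greatly overstate the true antitumour effect, and could be large even if the compound had none.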